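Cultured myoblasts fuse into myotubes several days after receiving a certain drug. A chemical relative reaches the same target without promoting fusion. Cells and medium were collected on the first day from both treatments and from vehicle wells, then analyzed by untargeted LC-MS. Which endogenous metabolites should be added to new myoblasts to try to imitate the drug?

Each measured response combines fusion-related and incidental effects. The relative estimates the incidental part, so fold change alone misleads. The preferred pattern is therefore drug ≠ relative ≈ vehicle, with drug also differing from vehicle.

Each cellular level reflects material made or imported, minus material used or exported. An outgoing signal can thus register as a loss, so either sign qualifies.

Export also entails dilution. Hence, integrate candidates in raw medium chromatograms without thresholds, advancing those that increase and keeping those unseen.

This reasoning has sparse experimental backing, so verify fusion by dosing the exact molecules.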